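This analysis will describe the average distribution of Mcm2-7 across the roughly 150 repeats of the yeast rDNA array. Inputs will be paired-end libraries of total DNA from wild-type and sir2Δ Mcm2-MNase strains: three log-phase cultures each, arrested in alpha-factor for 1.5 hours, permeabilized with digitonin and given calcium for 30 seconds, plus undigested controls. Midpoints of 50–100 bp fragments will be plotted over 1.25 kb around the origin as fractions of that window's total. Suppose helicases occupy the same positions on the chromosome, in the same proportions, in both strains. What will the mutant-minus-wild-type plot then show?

Each profile is divided by its own window total, so differences in repeat number, sequencing depth or overall loading cancel. Only a change in shape will survive subtraction.

Total DNA also includes extrachromosomal rDNA circles, which are more common in sir2Δ and map to the same sequence. To distort the profile, they would need both to supply a sizeable share of the fragments and to carry helicases in different positions. Circles build up mainly in old mothers, whereas roughly half the cells in a log-phase culture are new daughters and a quarter have budded only once. Averaged over the population, circles should be a small minority beside 150 chromosomal repeats per cell, and they carry the same origin and loading sequences. As a rough illustration, if they supplied 5% of the signal and a fifth of their helicases sat elsewhere, only 1% of the total would move.

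The mutant-minus-wild-type plot should therefore be essentially flat at zero across the 1.25 kb, with replicate-level scatter that is largest under the main peaks.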